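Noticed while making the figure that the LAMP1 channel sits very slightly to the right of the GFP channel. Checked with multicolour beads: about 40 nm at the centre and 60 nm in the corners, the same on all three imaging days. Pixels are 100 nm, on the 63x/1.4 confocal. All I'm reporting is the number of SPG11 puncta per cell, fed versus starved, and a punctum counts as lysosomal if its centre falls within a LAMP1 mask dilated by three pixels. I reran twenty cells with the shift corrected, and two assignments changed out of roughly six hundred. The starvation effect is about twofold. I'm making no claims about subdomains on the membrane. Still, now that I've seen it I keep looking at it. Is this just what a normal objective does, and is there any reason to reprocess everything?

Yes, that's normal, and there's no reason to reprocess. Even a well-corrected 63x/1.4 system leaves tens of nanometres between channels, typically a little more towards the corners. Getting the same values on three days shows that yours is stable.

Your largest shift is 0.6 pixels, against a mask dilation of 300 nm, so it can only affect puncta already at the very edge of the mask. You've also tested it directly: two changes in about six hundred is roughly 0.3%, which cannot account for a twofold effect, and the same offset applies to fed and starved cells.

Keep the bead images and the twenty-cell comparison with the analysis, and add a sentence to the methods, such as: "Lateral channel offset, measured with multicolour beads, was 40 to 60 nm and was left uncorrected, as correction in twenty cells changed approximately 0.3% of assignments." Then go ahead and finish the figure with the numbers you have.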